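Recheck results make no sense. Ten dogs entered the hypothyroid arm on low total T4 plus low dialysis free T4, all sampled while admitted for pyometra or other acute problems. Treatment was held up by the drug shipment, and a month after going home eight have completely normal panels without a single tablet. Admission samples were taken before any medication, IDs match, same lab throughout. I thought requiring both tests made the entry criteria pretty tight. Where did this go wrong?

The problem was sampling during acute illness. Those eight almost certainly had non-thyroidal illness syndrome, which resolved as they recovered. Even without drugs, illness can lower dialysis free T4 as well as total T4, so both tests were misled by the same thing. How often is uncertain and varies widely between laboratories, so ask yours about sick euthyroid dogs with low total T4, since figures for all sick dogs understate the risk.

Keep the eight off levothyroxine and reclassify them through a documented protocol amendment. The other two remain unconfirmed, so repeat their panels with TSH and thyroglobulin autoantibodies in another month, before treating if they're stable.

For future entry, require compatible signs, low free T4 and raised TSH, at least four weeks after recovery and off interfering drugs. That misses the quarter or so of hypothyroid dogs with normal TSH, whom you could admit through scintigraphy or TSH stimulation testing. Review anyone else enrolled under the old criteria too.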